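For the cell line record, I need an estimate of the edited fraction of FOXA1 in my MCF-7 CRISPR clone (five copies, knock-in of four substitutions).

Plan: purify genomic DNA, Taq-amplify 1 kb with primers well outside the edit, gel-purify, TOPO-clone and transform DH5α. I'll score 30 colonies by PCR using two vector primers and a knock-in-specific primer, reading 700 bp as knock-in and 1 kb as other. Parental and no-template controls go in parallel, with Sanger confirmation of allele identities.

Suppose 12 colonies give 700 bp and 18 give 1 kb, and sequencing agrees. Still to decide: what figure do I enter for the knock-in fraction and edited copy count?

Twelve of 30 is 40%, and five copies allow only steps of 20%, so I need to know whether anything could shift the count by a whole step.

Could amplification or cloning favour one allele? Four substitutions leave the length unchanged and barely alter base composition, and the primers sit well outside them. To make one or three edited copies look like two, recovery would need a bias of roughly 2.3- to 2.7-fold, which is implausible for such similar fragments. TOPO inserts go in either way round, but the two vector primers give the knock-in primer a partner in both orientations, and sequencing supports the calls.

Could an allele be missing altogether? A large CRISPR deletion could remove a primer site or escape the excised band. Nothing here suggests that, and two edited copies among four recoverable ones would still mean two of five overall.

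Are 30 colonies enough? The 95% interval is roughly 23–59%, which is broad, but I am choosing between whole copy numbers. The observed count is about 23 times likelier with two edited copies than with one, and about 11 times likelier than with three. That is adequate for a recorded estimate.

I would enter: "Knock-in fraction approximately 40% (12/30 colonies, Sanger confirmed; 95% CI about 23–59%), corresponding to an estimated two of five FOXA1 copies." I would list the other three as non-knock-in, calling them wild type only if their sequences are free of indels.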